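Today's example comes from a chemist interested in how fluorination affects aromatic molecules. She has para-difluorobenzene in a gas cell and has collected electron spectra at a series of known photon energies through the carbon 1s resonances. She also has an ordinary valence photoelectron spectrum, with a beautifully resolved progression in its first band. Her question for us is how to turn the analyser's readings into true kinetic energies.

A specialist would notice at once that she is on resonance, exciting carbons that have equivalent partners. The core-excited state lasts a few femtoseconds, long enough for nuclei to start moving, and exciting equivalent atoms can break symmetry and bring in new modes. So that beautiful progression may not survive. Its origin stays at the same binding energy, but you may be unable to find it.

Could you fit the old spacings, or line up the rising edges? Both assume a shape that may have gone. Take an excited level for the origin and your kinetic energies are too high, typically by one to a few tenths of an eV.

So we look for the band that changes least. Begin by calibrating the ordinary spectrum, where the adiabatic origin is perfectly good. Next, take each isolated participator band, meaning one that leaves a single valence hole, and lay it over its direct version at equal resolution. Scale it and slide it as you like, and do so at every photon energy.

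Now comes the decision that matters. Keep the band with the steadiest outline and a peak you can always measure, even if it looks unimpressive. Watch its strength, because orbitals with little density on the excited carbon give weak bands.

Read that very peak's binding energy from the direct spectrum and call it BE_ref. Measure its position on resonance, KE_ref. Calculate Δ = (hν − BE_ref) − KE_ref for each spectrum, and add it to the entire axis.

Then test yourselves. At fixed analyser settings, Δ should not trace the absorption profile. Nothing but broadening and hot bands should lie below the first adiabatic energy. Put the reference's precision and leftover shape differences into your error bar.

The evidence for this approach is narrow and qualitative, so redo the overlays for every molecule and edge. An origin that stays clearly identifiable remains usable. And if every band changes, use a calibrant gas with the same settings.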